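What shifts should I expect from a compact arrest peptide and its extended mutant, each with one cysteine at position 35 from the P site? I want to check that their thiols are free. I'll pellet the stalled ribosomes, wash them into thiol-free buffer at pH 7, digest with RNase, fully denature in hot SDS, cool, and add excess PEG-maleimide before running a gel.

Best answer: The usual fear is that DTT from translation will consume the maleimide, but your buffer exchange deals with that.

What caught my eye was a comparison of raw signal between differently structured samples, where structure can set the signal regardless of the chemistry of interest. Total LysoTracker Deep Red staining of tumour spheroids, for example, follows the amount of living outer tissue when people expect it to follow stress. On ribosomes, cysteines beyond the tunnel plateau at construct-specific levels, possibly through shielding, and extended chains can label less than compact ones.

That requires some fold or association to survive until labelling. You are denaturing first, which makes this a textbook thiol-counting assay, with no memory of how the chains sat in the ribosome.

If the cysteines are reduced, expect a strong, similar shift for both. Go ahead, and read a substantial unshifted band in the normal way, as blocked or oxidised thiol or an unfinished reaction.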